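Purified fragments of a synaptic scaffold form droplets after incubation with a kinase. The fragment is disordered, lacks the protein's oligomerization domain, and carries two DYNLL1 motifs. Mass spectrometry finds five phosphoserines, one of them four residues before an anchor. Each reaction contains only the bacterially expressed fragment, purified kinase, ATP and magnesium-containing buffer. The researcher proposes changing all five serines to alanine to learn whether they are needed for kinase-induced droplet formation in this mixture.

The usual approach is to replace every site with alanine, and its flaw is that replacing a side chain can also weaken a partner's binding. Whether that matters here follows from how the signal is produced.

DYNLL1 holds about eight residues, extending mainly upstream of its anchor. A serine four residues before the anchor therefore lies inside the predicted footprint. In cells, changing it could reduce binding, add to any defect at the second motif, and impair assembly, especially without oligomerization as a backup. One would then keep both footprints intact in the main mutant and test their sites separately, individually and in combination.

Every link in that argument requires DYNLL1 to contribute to the measurement. These reactions contain none, and bacterial expression supplies none as a contaminant. The droplets form without it, so weakened DYNLL1 binding cannot explain a change in them. The proposed mutant is appropriate, and the ordinary procedure applies.

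1. Replace all five serines with alanine, including the one near the anchor.
2. Purify the mutant and wild-type fragments in the same way, and confirm that both are intact and soluble.
3. Incubate each with active kinase and, in parallel, inactive kinase. Keep ATP, magnesium, salt, temperature and time identical.
4. Confirm that the wild type becomes phosphorylated, and check whether the mutant picks up phosphate elsewhere.
5. Measure droplets across the same range of protein concentrations, using independent preparations.
6. Compare each fragment's response to active kinase with its own inactive-kinase baseline.

If the baselines match and only the wild type responds, the result supports a requirement for phosphorylation at one or more of these sites. If both respond equally, the five sites are dispensable under these conditions. Either conclusion answers the question asked about this defined mixture.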